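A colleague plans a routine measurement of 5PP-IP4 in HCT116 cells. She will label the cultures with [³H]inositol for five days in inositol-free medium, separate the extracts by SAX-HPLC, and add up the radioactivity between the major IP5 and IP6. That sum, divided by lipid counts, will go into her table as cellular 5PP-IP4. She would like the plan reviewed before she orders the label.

The table would credit 5PP-IP4 with counts that belong elsewhere. That window contains two minor peaks. Deleting IP6K1 and IP6K2 raises one, a minor IP5, and strongly reduces the one matching 5PP-IP4. Even the latter keeps some signal when IP7 and IP8 are undetectable, probably because another IP5 isomer elutes with it.

She should locate both peaks with radiolabeled 5PP-IP4 and I(2,3,4,5,6)P5 standards, confirm that they resolve on her gradient, and integrate each separately. She also needs double-knockout cells labeled in parallel, which should show no detectable IP7 or IP8 and unchanged IP6 and major IP5.

If the knockout's 5PP-IP4-matching peak reaches baseline, she can assign that whole peak to 5PP-IP4. Otherwise, its net IP6K-dependent share is 1 − R, where R is the knockout-to-wild-type ratio of lipid-normalized counts. Equating this share with 5PP-IP4 assumes the same remnant in both lines, which may be untrue.

She should add the standards and knockout, tabulate the difference as IP6K-dependent, and list any remnant as unidentified.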